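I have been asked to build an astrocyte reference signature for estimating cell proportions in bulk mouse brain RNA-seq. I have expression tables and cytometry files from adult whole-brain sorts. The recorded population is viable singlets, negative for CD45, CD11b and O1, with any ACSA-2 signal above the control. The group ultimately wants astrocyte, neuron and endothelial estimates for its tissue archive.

My reference could end up assigning neuronal and vascular expression to astrocytes. That gate accepts ACSA-2-intermediate material, which supplies both kinds of RNA despite the exclusions, even when few neurons survive digestion. I'll locate it by its dimmer staining and separate scatter pattern, calculate its share of collected events, and compare that with Snap25 and Pecam1 across libraries. Uniform contamination would give no correlation, so I'll inspect the expression levels too. If they're appreciable, I'll request ACSA-2-high-only sorts and confirm that both markers are very low before building the signature.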